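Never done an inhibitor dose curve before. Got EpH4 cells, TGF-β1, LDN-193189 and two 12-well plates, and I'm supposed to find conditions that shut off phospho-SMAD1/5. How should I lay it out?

LDN-193189 alone will probably only partly reduce TGF-β-induced phospho-SMAD1/5, so get some SB-431542 too. A low dose can remove the remainder, because SMAD1/5 phosphorylation is more sensitive to it than SMAD2 phosphorylation is. Use plate one for the LDN curve and plate two, on another day, for the combination.

On plate one, give eight wells TGF-β1 at 2 ng/mL with LDN-193189 at 0, 3, 10, 30, 100, 300, 1,000 and 3,000 nM. Use the other four for DMSO without ligand, 1,000 nM LDN without ligand, and 20 ng/mL BMP4 with and without 1,000 nM LDN to show that the drug works. If you have no BMP4, duplicate the untreated and TGF-β1 controls.

On plate two, give eight wells TGF-β1 with 0.0625, 0.125, 0.25 or 0.5 µM SB-431542, each with and without 1,000 nM LDN. The other four are untreated, TGF-β1 alone, TGF-β1 plus LDN, and TGF-β1 plus 10 µM SB-431542, which should switch off both SMAD branches.

Seed about 100,000 cells per well in 1 mL and aim for 70 to 80% confluence, since crowded EpH4 cells can respond poorly. Switch to 0.5% serum overnight to reduce background from serum BMPs. Make 1,000-fold concentrated inhibitor stocks by serial dilution in DMSO, or water if your salt form calls for it, and match the solvent across all wells. Pretreat for 30 to 60 minutes, then add ligand without changing the medium. Harvest 45 to 60 minutes later, because this phospho-SMAD1/5 response is transient.

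Put the plate on ice, rinse with cold PBS and lyse in about 80 µL per well with protease and phosphatase inhibitors. All twelve samples and a ladder fit on a 15-well gel. Load 15 to 20 µg and probe for phospho-SMAD1/5, with a second gel for phospho-SMAD2. Include a loading control and ideally total SMAD1.

Choose the lowest SB-431542 dose that, with LDN, brings phospho-SMAD1/5 to baseline while leaving phospho-SMAD2 nearly intact. I'd expect 0.125 to 0.25 µM. Avoid relying on 3,000 nM LDN, where selectivity slips.

If a stubborn band survives the combination, check its size before raising the dose. Some phospho-SMAD1/5 antibodies also detect phospho-SMAD3, which runs just below. If TGF-β1 gives no induction, phospho-SMAD2 will tell you whether the ligand worked.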